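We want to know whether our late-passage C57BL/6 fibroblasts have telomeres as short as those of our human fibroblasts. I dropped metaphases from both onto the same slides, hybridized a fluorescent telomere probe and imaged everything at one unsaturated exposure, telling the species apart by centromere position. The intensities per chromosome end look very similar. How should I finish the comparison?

Telomeric probe signal scales with the amount of repeat DNA. Comparisons between mouse and human go wrong when length comes from restriction fragment size, because mouse HinfI fragments include roughly 10 kb of subtelomere. You measured fluorescence on chromosomes, where that nontelomeric DNA adds no signal, so there is no offset to remove.

Subtract local background, integrate each telomere spot and average within each metaphase. Then report the mouse-to-human ratio within slides, with its uncertainty. A ratio near one supports similar average repeat lengths.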